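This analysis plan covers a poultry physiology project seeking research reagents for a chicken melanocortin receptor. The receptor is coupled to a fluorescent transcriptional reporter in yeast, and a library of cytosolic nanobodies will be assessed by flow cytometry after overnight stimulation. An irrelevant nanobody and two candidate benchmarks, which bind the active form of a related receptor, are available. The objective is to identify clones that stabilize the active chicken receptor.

Reporter output accumulated over hours reflects both how much receptor reaches the surface and how well each receptor signals. Below saturation, output fold change ≈ surface receptor fold change × fraction of signaling retained. A nanobody in the G protein pocket may therefore inhibit, or it may raise stimulated output twofold to more than tenfold with no basal increase, apparently by acting as a chaperone. Collecting only dim cells could discard the best reagents, so direction will be measured first.

1. We will titrate agonist against the benchmarks and the irrelevant nanobody, all in the library format. At zero and maximal agonist separately, we will calculate (binder signal − background) / (control signal − background).

2. These ratios will set the gate. If the benchmarks enhance, we will collect bright stimulated cells at the cutoff that most enriches benchmarks over controls, loosened to retain twofold enhancers. If they inhibit, we will collect dim cells. If neither can be shown to bind the chicken receptor, we will keep both tails separately.

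3. Bright pools will be sorted again without agonist, keeping cells at control baseline to remove constitutive activators.

4. An enhancer hit will be a retransformed clone with reproducibly higher maximal output and unchanged basal output. The starting threshold will be twofold, adjusted for control variability.

5. Surface receptor will be measured with and without each nanobody, using a small luciferase fragment on the receptor's extracellular end and its complement anchored in the periplasm. Chaperoning predicts that surface gains will track signaling gains and that the irrelevant nanobody will do nothing.

6. Specificity will be tested against an unrelated receptor, and conformational preference by an agonist-affinity shift, because brightness establishes neither.

The evidence for enhancement is narrow, the mechanism is correlational, and this sorting scheme has not been validated on a library. A receptor that already traffics well may show little enhancement, so we will remeasure direction and magnitude for every construct.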